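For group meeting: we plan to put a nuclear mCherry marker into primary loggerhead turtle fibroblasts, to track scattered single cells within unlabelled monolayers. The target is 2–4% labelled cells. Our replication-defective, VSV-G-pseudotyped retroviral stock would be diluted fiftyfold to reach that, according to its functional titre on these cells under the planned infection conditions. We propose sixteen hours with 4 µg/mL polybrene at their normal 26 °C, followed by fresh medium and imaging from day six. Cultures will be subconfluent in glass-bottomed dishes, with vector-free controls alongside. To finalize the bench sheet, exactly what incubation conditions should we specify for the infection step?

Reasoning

Temperature is the obvious worry, since these vectors are usually applied at 37 °C, and uptake, reverse transcription and integration may all be slower at 26 °C. Turtle cells might also restrict the vector or express its promoter weakly. However, the functional titre was measured on these cells under the planned conditions, so those losses are already included in the dilution. Warming the cultures would stress them and make that calibration unreliable.

Polybrene does more than help particles attach, as it can perturb membranes and slow the proliferation of primary cells. Here the dose is modest, it is removed after sixteen hours, and several days of recovery precede imaging. Vector-free controls given the same medium should reveal obvious damage. The stock also brings spent producer medium and fusogenic VSV-G, but fiftyfold dilution makes carryover small, and VSV-G needs an acidic environment to trigger fusion.

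Carried-over mCherry protein could briefly mimic transduction, although it is unlikely to give a convincing nuclear signal by day six. If the vector needs mitosis to integrate, subconfluent cultures provide the opportunity. At 2–4% labelling, nearly all positive cells should carry one copy. Division may produce some neighbouring labelled sisters, but they should remain sparse enough to track by their nuclei.

There is good reason to expect the protocol to work unchanged. The bench sheet should specify subconfluent cells in their usual complete medium, with stock diluted 1:50 and polybrene at 4 µg/mL, for sixteen hours at 26 °C in their normal humidity and gas atmosphere, using the same volume per area as in the titration. Then replace with fresh medium, keep the dishes at 26 °C, and image from day six.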